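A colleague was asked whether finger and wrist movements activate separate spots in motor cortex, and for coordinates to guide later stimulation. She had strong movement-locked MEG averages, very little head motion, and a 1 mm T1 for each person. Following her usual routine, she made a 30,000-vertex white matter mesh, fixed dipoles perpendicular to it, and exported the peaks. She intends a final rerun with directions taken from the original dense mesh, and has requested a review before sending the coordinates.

The coordinates should wait, because peaks can shift by roughly a centimeter with the orientation model, enough to alter a finger-versus-wrist conclusion. The planned rerun is a weak check. Dense-mesh normals, like patch averages, lie about 10° from her present ones, while MEG needs about 15° to register a difference. They also still describe just one boundary of the cortex. The alternative likely to improve fit is the white-to-pial link vector, about 25° away. I recommend the following revision.

First, return to the full white and pial reconstructions, whose vertices must correspond. Thin one by vertex removal, then apply the same retained indices and triangles to the other. Thinning them independently would link unrelated points.

Second, give each source at white position w the direction (p − w)/‖p − w‖, with p its pial counterpart, and rebuild the lead fields. This is the change that matters most.

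Third, before inverting, align the sign conventions and average atan2(‖a × b‖, a · b) over vertices for each pair of candidate directions a and b. Expect little from pairs under about 15° apart. To tailor that cutoff, simulate patches at the recordings' signal-to-noise ratio and tilt the assumed dipoles about 7° at a time until free energy is 3 worse than for the true model.

Fourth, fit identical data with every candidate, expressing free energy relative to her decimated normals. Tally improvements beyond 3 and deteriorations beyond −3 separately. Use random-effects family inference for the group comparison of orientation methods and location surfaces.

Finally, export peaks from the best-supported model and report whether the finger-wrist separation survives across models.

The evidence behind this advice is narrow, covering clean evoked responses and an empirical Bayesian beamformer. A better fit also does not prove anatomical accuracy, so the stimulation team should see how far each target moved.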